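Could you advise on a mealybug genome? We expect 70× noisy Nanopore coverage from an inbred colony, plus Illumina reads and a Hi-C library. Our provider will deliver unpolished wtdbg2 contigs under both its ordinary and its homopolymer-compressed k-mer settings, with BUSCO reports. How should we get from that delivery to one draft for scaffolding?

You'll have the same evidence processed in two ways, each with a summary grade. Methods that notice different things can earn similar grades for different successes. Your two seed settings probably detect different overlaps, so choosing by the headline percentage could leave you scaffolding with avoidable gaps and missing genes.

With aphid reads, these two wtdbg2 modes can recover different genes and end their contigs in different places, allowing a merge to surpass both. That evidence is narrow, so check whether it holds for your mealybug.

Ask for the full BUSCO tables, produced with identical settings, and count the genes complete only in the weaker draft. Align the two to look for bridging contigs. With no extra genes or joins, use the stronger alone. Otherwise give quickmerge the more complete draft as query, starting at `-ml 10000` with `-l` close to the other's N50. Send the merge on to polishing and haplotig purging if it is more complete and contiguous than both inputs, with a credible size and little added duplication.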